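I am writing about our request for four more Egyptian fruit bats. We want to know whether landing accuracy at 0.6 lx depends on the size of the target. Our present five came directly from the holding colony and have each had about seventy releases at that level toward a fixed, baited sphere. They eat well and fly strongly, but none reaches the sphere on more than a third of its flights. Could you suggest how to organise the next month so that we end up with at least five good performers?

What stands out is that your bats have never seen this room well lit. Egyptian fruit bats can land on a known perch at very low illumination, but may never get to know it under those conditions, probably because they map their surroundings visually. Four replacements could stall in just the same way, so put the request on hold.

Raise the room to around 28 lx and let the present group find the bait in free flight, with inaccessible food scattered elsewhere as a scent control. Resume releases from assorted points, pausing three minutes after landings. When a bat manages 80% on two days in a row, take it back to 0.6 lx and train until it does so again, counting landings that follow circling. Only then vary target size.

Keep every sphere at the same marked position, because a bat flying from memory can miss after even a small displacement.

The evidence is slim, and longer dim training might eventually work. Your own animals' scores after the change will show whether you need any more.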